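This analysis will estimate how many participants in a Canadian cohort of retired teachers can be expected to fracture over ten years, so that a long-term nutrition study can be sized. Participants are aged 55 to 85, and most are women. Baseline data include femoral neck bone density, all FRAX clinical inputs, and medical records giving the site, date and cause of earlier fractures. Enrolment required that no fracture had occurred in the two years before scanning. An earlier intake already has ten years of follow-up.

Each baseline probability arises by compressing a participant's whole fracture history into one yes-or-no answer. Site and number are discarded, although both still predict fractures years later, even after bone density is considered. Summing raw probabilities would therefore forecast too few events among participants with clinical vertebral or repeated fractures.

First, we will count distinct, clinically diagnosed low-trauma fractures, excluding those of the skull, neck, hands, ankles and feet. Any two will count as multiple, whether or not the hip or spine is involved. Clinical vertebral fractures will be flagged. Symptomless ones seen only on imaging will not trigger adjustment.

Second, we will run Canadian FRAX with femoral neck density, answering yes to prior fracture for everyone with a qualifying fracture.

Third, and most importantly, each participant will receive the first rule that fits.

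- Multiple fractures mean multiplying major osteoporotic probability by 1.3 and hip probability by 1.7, with nothing extra for vertebral involvement.
- One clinical vertebral fracture means multiplying major osteoporotic probability by 1.3 and keeping hip probability unchanged.
- All remaining histories, including an isolated hip fracture, keep both original values.

Fourth, we will sum the adjusted probabilities, expressed as proportions, to obtain the expected number of participants with each outcome. Any risk strata will also use adjusted values.

Fifth, because the factors have not been externally validated, we will check them in the earlier intake. Within each history group, we will divide observed ten-year cumulative incidence, treating death as a competing risk, by mean predicted probability. If local factors are needed, we will estimate these ratios in a random two-thirds, retain those whose confidence intervals exclude one, and confirm that adjusted ratios lie near one in the remainder.

Finally, we will repeat the forecast without adjustment, since the hip factor is imprecise and exactly two fractures may carry a smaller excess.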